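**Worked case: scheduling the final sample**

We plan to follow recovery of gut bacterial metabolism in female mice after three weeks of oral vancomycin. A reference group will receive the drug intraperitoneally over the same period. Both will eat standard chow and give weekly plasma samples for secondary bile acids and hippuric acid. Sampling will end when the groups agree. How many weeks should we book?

The finish line is defined by animals that have themselves been treated. A reference displaced in the same direction as the test group makes any departure look smaller. In neuronal tagging, similarly, a saline injection activates some of the brain region that responds to a painful one, blurring their difference.

If the injected mice lose these metabolites too, the groups could agree while both remain depleted. Sampling would stop early, and recovery would seem quicker than it is.

In rats, repeated intraperitoneal vancomycin lowers secondary bile acids and hippuric acid despite mainly renal clearance, probably by reaching gut bacteria. In mice this is a suspicion to test before booking. Run a pilot with untreated animals and a vehicle for each route, measuring faecal drug and community composition as well as plasma. Add taurine-conjugated primary bile acids, which in rats track gut exposure more selectively than hippuric acid, though they can miss it. Set the schedule by the oral group's return to its own vehicle's range.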